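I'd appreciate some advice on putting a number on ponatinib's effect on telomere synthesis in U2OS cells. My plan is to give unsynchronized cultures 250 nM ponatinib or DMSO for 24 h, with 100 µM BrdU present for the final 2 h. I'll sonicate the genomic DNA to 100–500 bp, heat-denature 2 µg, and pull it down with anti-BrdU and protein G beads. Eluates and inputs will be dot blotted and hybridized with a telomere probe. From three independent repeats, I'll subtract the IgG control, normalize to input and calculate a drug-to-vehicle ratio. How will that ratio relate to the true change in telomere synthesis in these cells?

Because the fragments are short, the fraction of telomeric DNA recovered should scale with the amount made during the pulse. Input normalization corrects for telomere content, and pull-down efficiency largely cancels between conditions. Ponatinib could leave fewer cells in S phase, but those cultures would then really be making less telomeric DNA, so the measurement would still be right. That shift would matter if you claimed a telomere-specific effect, which you could test by reprobing for Alu repeats.

With the blots in their linear range, your ratio should approximate the true change in telomere synthesis across the culture. A value of 0.5 means roughly half as much synthesis during those final two hours.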